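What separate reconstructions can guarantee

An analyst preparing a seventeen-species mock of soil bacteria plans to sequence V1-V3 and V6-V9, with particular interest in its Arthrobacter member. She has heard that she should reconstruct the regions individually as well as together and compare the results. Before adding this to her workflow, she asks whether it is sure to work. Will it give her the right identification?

The comparison reliably shows whether combining regions has cost resolution, whatever the cause. It does not establish which candidate is correct, because ambiguity measures only the number of candidates and the evenness of their weights.

The loss it detects is common. In a two-region mock, joint reconstruction lowers average ambiguity, yet about two species in five are less well resolved than by their better region. A joint run alone conceals this.

Hold the reads, reference collection and filters constant across the three reconstructions. Merge each output's groups by species, eliminate species totaling less than 0.1%, and renormalize. For the target, pool candidates from every group, express their weights as proportions p, and calculate A = exp(−Σ p ln p).

Accept the joint list when its A is no greater than the smaller single-region value. Otherwise, retain both lists until independent evidence, such as Sanger sequencing, identifies the organism. The analyst should therefore add the two runs, describe the mixture from the joint result, and report all three values of A for Arthrobacter.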